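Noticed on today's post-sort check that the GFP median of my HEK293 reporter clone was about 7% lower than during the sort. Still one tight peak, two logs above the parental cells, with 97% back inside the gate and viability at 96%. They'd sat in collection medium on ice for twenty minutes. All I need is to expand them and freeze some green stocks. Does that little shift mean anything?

No, a 7% shift is normal on reanalysis and can come from the change of buffer or slight measurement variation. One tight peak two logs above parental, with 97% in the gate and 96% viability, is an excellent sort. Go ahead and expand them, and freeze your stocks at an early passage.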